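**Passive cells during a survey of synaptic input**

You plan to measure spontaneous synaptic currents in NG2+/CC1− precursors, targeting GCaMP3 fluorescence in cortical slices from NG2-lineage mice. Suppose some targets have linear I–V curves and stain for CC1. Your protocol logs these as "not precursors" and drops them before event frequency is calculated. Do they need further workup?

**Assessment:** They do not. Extra staining is needed when such cells are to be called myelinating, because in one or more NG2-lineage GCaMP3 lines, linear, CC1+/NG2− cortical cells targeted by fluorescence lack myelin basic protein. Your log claims only that they are not precursors, which the curve and CC1 already support. Finding sheaths, or finding none, would leave your event frequencies unchanged.

**Action:** Note how many cells were dropped and why, then analyze the precursor recordings as planned.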